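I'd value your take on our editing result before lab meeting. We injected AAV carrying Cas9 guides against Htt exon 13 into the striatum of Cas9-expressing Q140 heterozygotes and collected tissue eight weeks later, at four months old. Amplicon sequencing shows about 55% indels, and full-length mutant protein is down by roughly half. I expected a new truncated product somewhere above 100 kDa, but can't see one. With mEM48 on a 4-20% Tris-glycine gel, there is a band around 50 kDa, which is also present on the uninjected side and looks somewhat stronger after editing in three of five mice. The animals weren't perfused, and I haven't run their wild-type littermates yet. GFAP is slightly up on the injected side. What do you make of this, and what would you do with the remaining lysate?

The 50 kDa band may well be exon 1-sized huntingtin. Both unedited and exon 13-truncated Q140 alleles yield it, and your predicted longer product may never be visible. But your anti-mouse secondary will also detect IgG heavy chain there in unperfused brain, and injection-related inflammation could increase it, so present the band as provisional.

The editing itself looks successful.

I'd use the lysate in this order, on nitrocellulose, since PVDF may lose the fragment:

1. Run duplicate lanes of 20 to 40 µg from your strongest pair, probing with and without mEM48 at matched exposures. A band without primary points to IgG.
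2. Repeat all five pairs with a light-chain-specific secondary, since IgG could hide a real fragment. Include unperfused wild-type striatum and normalize to total protein. If background persists, preclear with protein G. Transfer the wells too, to catch aggregates.
3. If a mutant-specific band survives, check it against repeat-matched exon 1 transgenic lysate, since migration and detection vary between gels and labs. Test for the exon 1 C terminus with 1B12, 11G2 or MW8.
4. Look for the larger truncation with MW1 or 1C2 only if lysate remains. A blank is inconclusive, as 1C2 can miss truncated huntingtin that mEM48 detects.

Save an aliquot for 2B7/MW8 HTRF in case the blots stay ambiguous. A modest rise in three of five mice isn't yet evidence that editing increases a fragment.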